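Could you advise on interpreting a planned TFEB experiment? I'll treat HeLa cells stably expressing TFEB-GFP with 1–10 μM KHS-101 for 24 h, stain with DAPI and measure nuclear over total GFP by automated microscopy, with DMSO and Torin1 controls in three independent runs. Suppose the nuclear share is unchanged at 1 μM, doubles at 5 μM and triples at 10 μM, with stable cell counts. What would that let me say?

My first thought is the reporter, since overexpression can raise baseline nuclear TFEB. But TFEB-GFP remains responsive to mTORC1-dependent phosphorylation, and the same fusion is present in every well. A share that can triple must start below a third, so cytoplasmic retention is working. The tag might shift the size of the response, but I doubt it would create one.

Then I wonder about the background ingredients. DMSO and a day's nutrient depletion can both affect TFEB, but matched vehicle wells experience them too. DAPI spillover would likewise be shared, and could hardly produce this dose dependence.

Finally, I consider what else the compound does. Cell rounding or death could inflate the nuclear share, but stable counts argue against gross toxicity, and a threefold change would need shrinkage obvious in the images. As a lipophilic amine, KHS-101 might stress lysosomes, but that would be a route to real translocation.

Provided Torin1 behaves as expected, I would say that KHS-101 causes concentration-dependent nuclear accumulation of TFEB-GFP in HeLa cells at 24 hours, evident at 5 and 10 μM without cell loss. To extend that to functional activation, I would next examine endogenous TFEB and its target genes.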